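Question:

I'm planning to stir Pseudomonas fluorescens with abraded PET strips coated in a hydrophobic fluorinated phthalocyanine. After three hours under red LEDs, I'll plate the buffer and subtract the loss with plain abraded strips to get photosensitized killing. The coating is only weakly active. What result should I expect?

Best answer: Your blank has an exposed surface that your sample lacks, and anything a blank does by itself comes off your answer. Immune cells, similarly, can drift in supposedly gradient-free controls, possibly because the gel binds attractant, and subtracting this understates their migration. If plain PET takes cells out of suspension, you could get zero or even negative killing from a working coating.

On roughened acrylic, this kind of coating can nearly abolish E. coli loss, probably by reducing adhesion. Whether yours does needs checking. Run both strip types lit and dark, in triplicate. Use the coated lit-minus-dark log reduction, and subtract only the lit-minus-dark difference for plain strips.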